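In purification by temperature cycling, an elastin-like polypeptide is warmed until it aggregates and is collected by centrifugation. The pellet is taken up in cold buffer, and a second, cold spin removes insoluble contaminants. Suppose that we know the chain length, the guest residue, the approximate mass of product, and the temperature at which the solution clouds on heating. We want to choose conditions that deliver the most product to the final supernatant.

The cold spin removes whatever sediments, so recovery depends on the product dissolving first. Let Ta be the assembly temperature on heating and Td the disassembly temperature on cooling. Their difference is the hysteresis, H, giving Td = Ta − H.

Cold mixing works when the buffer is below Td, yet a heating curve supplies only Ta. If Ta is 17 °C and H is 20 °C, then Td is −3 °C, which ordinary ice cannot reach. The product stays aggregated and is discarded.

Leucine chains of 80–160 repeats generally dissolve on cooling, while those of 40 can retain particles. Those of about 20 are most vulnerable, especially above roughly 0.4 mg/mL. For these, we must above all limit warm exposure and break up aggregates mechanically.

1. Each cycle risks loss, so use few. With a histidine tag, lysis in 8 M urea followed by metal-affinity purification can leave just one.
2. Dilution may not reverse precipitation, so set the volume beforehand where practical. For m milligrams in V milliliters, m/V < 0.4 requires V > 2.5m.
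3. Warm only until aggregation occurs, centrifuge without delay, and chill the pellet at once. Even room temperature may exceed Ta.
4. Resuspend in V milliliters of ice-cold buffer and bath sonicate on ice, initially for 30 minutes, maintaining the ice.
5. Spinning would hide aggregates, so measure an unspun aliquot by dynamic light scattering at 5 °C, using a prechilled cuvette. Expect under about 10 nm for dissolved chains and at least hundreds for aggregates. For crude material, compare a small spin's pellet and supernatant by gel instead.
6. While product remains insoluble, add cold buffer and resonicate. Then spin the batch.
7. Sonicate concentrated stocks again after thawing, since they may contain aggregates.

These figures are approximate, slow dissolution remains possible, and results elsewhere are mixed. Measure recovery from a small portion of your own material, especially before exceeding 1 mg/mL.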